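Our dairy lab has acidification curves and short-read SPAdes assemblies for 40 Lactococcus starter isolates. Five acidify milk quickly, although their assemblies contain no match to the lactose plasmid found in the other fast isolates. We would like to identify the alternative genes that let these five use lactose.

Reads become a graph, the graph is cleaned, and contigs are written from what survives. A fully sequenced plasmid can vanish along the way, leaving both final outputs blank. These five may therefore need no alternative genes.

Check their reads first. Map them to the lactose plasmid together with each isolate's assembly. Compute the fraction of the plasmid covered and its median depth divided by the chromosome's. Nearly full coverage at a ratio like that of confirmed carriers means the plasmid is there. Hunt for other genes only where deep reads lack plasmid-specific coverage.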